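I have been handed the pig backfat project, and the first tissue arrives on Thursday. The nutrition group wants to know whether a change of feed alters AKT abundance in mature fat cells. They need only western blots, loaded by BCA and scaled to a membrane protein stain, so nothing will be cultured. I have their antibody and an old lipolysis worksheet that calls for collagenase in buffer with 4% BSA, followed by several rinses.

Above all, I must take BSA out of the entire preparation, starting with the digest. Rinsing is unreliable, and fat cells have so little protein that a trace of buffer matters. If half my measured protein were albumin, AKT would read half its true level. Albumin can also pick up antibody at 60–65 kDa, uncomfortably close to my target.

My buffer will be 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin at pH 7.4, plus 0.05% collagenase I. I will shake minced fat in it for 45–60 minutes at 37°C, strain it through 250 µm nylon, and wash the floating layer three times in DPBS with 5 mM glucose and 50 µg/mL gentamicin.

Next I will mix two parts cells with one part 1% SDS containing protease inhibitors, spin for 10 minutes at 14,000 × g, and draw off the aqueous phase without lipid. Each lane gets about 10 µg, and I will image total protein straight after transfer.

There is little evidence on yield without BSA, so I will halve the first piece of backfat and try both buffers. I will compare yields, look for a heavy band around 60 kDa, probe for BSA, and question any AKT band that follows it.

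I also need a 2.5–20 µg series, since saturated replicates can look reassuringly precise. Each lane's fraction of the summed signal, divided by its fraction of the summed load, should be close to 1.

Should these cells turn out to need BSA, I will wash thoroughly and validate a cellular reference, trying actin first, although that cannot remove a false band. Anyone borrowing my recipe for lipolysis or culture will have to validate it separately.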